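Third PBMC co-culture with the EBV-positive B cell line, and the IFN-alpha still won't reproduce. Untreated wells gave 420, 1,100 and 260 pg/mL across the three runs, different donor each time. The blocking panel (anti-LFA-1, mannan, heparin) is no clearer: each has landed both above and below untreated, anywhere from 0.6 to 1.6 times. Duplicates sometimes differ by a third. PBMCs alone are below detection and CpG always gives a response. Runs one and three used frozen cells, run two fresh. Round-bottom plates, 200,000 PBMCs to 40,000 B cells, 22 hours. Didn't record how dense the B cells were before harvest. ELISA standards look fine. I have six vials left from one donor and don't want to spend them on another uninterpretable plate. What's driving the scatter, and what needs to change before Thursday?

Donor differences and fresh versus frozen cells probably explain the fourfold range, since pDCs vary in number and tolerate freezing poorly. The blocking results look like well noise around little or no effect, which duplicates differing by a third cannot resolve. I'd spend just one vial on Thursday testing precision.

1. Split the B cells to about 300,000 per mL two days ahead, then record density and require 90% viability, since their condition can change the stimulus.
2. Thaw PBMCs with DNase, rest for two hours, filter and count live cells. Check pDC frequency with CD123 and BDCA-2.
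3. Keep your cell numbers and timing, but disperse B cell clumps and remix between rows, as uneven dispensing is the likeliest source of well scatter. Fill edge wells with PBS.
4. Run six wells each of untreated, isotype and anti-LFA-1, preincubating at 10 µg/mL for 30 minutes, plus PBMC-only and CpG duplicates. That needs 4.4 million PBMCs.

Beforehand, re-assay any saved discordant supernatants. If they now agree, fix the ELISA sample handling.

If Thursday's untreated CV is below about 20%, move on to mannan and heparin. If it stays high or pDCs are scarce, save the other vials and use fresh blood, comparing blockers within each donor.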